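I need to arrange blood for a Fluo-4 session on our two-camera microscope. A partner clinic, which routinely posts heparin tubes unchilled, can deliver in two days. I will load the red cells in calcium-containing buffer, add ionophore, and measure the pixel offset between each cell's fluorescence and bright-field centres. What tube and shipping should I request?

Living cells will be waiting for days, and continuing metabolism can carry a sample far from its starting state. In warm heparin, resting calcium can creep upward, probably through fuel loss and membrane damage. If I wanted that baseline, I would choose citrate-phosphate-dextrose-adenine at 4°C, since preserving the cells seems to outweigh keeping plasma calcium normal, and check it against fresh blood because reports conflict.

But my answer is a distance between two images of one cell. Extra calcium or swelling cannot change how the cameras are aligned, and the ionophore will flood the cells anyway. I'll request the clinic's ordinary heparin tube at room temperature and measure the offset when it arrives.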